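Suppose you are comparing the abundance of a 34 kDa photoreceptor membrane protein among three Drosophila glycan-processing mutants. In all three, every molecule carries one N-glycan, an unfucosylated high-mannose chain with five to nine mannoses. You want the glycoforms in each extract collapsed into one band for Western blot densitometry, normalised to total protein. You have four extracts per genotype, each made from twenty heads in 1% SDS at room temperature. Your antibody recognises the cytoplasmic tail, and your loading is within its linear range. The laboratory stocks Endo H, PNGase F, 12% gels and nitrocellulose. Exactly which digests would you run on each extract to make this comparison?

The spread we need to remove is four mannoses, about 0.65 kDa, enough to broaden a 34 kDa band. Endo H would leave one GlcNAc and PNGase F would leave no sugar, so either gives a single product if it cuts every chain. Running both would tell us about glycan type, which an abundance comparison does not need.

Does either enzyme miss anything here? The usual worry with PNGase F in insects is core α1,3-fucose, but our chains are unfucosylated. Endo H cuts ordinary five- to nine-mannose chains, although it depends on a particular mannose on the α1,6 arm, which a biosynthetically truncated five-mannose isomer lacks. That may not arise in these mutants, but PNGase F is indifferent to the isomer and is already on the shelf.

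Its real weakness is the 1% SDS, which would inactivate it. Diluting to 0.5% or less and adding 1% NP-40 takes the SDS into mixed micelles, as in the standard reaction. Twenty heads should provide on the order of 100 µg of protein, so a few heads' worth sits within a normal digest's capacity and still fits in a lane. The SDS should already have exposed the site, and boiling would only risk aggregating a membrane protein.

Removing the whole glycan shifts the band by roughly 1.2 to 1.9 kDa, which a 12% gel can resolve, so substantial incomplete digestion would appear as an upper band. The cytoplasmic epitope is unaffected. PNGase F itself runs near our protein, but the antibody should ignore it, and its contribution to total protein is small and equal across lanes.

We would run one PNGase F digest on each extract, twelve in all, with no Endo H. Dilute equal protein amounts into reaction buffer to at most 0.5% SDS, add NP-40 to 1% before the enzyme, and incubate for two hours at 37 °C, without boiling. I am confident this will give one quantifiable band.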